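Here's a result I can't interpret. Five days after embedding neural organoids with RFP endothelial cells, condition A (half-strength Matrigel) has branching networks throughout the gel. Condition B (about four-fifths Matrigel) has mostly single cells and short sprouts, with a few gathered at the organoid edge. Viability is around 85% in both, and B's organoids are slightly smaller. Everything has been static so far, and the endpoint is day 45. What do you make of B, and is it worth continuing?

Keep B going. It looks like the normal response to denser gel, and it may be the better condition by day 45. Endothelial cells connect poorly in concentrated Matrigel, and the matching viability argues against toxicity. The gel is mainly a temporary carrier. As it degrades and the organoid expands, cells reach the surface, form networks there and grow inward. Denser gel delivers them later, so those gathering at the organoid edge are encouraging.

A's networks show that it supports early sprouting, but they don't yet tell you about ingrowth or durability. Half-strength gel is much more likely to tear or shed once shaken, taking the network with it. B's slightly smaller organoids could reflect confinement or starting variation, and I wouldn't worry if they keep growing with healthy neuroepithelial buds.

I'd decide between them this way:

1. Image the same organoids now and twice weekly, recording size, gel coverage and RFP on the tissue. In B, look for thinning gel and RFP spreading over the surface, even if cells in the gel stay single.
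2. If you plan to shake, move a few from each condition first and watch for a week. Ragged drops, bare tissue or fluorescent wisps in the medium indicate gel failure. If A sheds, keep the rest static with frequent feeds, accepting a greater risk of necrotic cores.
3. Fix about three per condition around day 15 to 20 after embedding, and examine sections or cleared tissue for RFP and CD31. Count connected structures inside the organoid, since surface cells can look internal in widefield images. Add cleaved caspase-3 if B's growth is lagging.

If RFP on B's tissue isn't increasing after two weeks, check that the medium supports the cells, with fresh VEGF at around 50 ng/mL. Try about 65 to 70% Matrigel next time only if networks on the organoids stay poor and the softer drops survive your handling. The best concentration may differ with your lot or if you stay static. Alternatively, attach the endothelial cells to the organoids overnight before embedding in the stronger gel, which spares them the migration.

I'd only drop B if its RFP cells steadily disappear or its organoids stop growing while A stays intact and shows real ingrowth.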